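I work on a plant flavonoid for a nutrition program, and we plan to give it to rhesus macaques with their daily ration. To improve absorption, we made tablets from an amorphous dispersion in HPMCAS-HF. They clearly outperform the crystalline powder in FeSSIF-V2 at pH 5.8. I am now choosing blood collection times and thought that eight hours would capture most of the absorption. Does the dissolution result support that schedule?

It cannot support it alone. Your polymer can work well at 5.8 and remain almost intact at 5.0–5.5, giving the flavonoid time to crystallize inside the soaked tablet. Fed cynomolgus monkeys reportedly reach those intestinal values. I would not assume rhesus are identical, but I would cover that range unless you have measurements excluding it.

Adjust separate batches of your medium to pH 5.0, 5.5, 5.8 and 6.0. Find the crystalline solubility in each, then test tablets and crystalline powder in triplicate, loaded to at least double that solubility, for five hours at 75 rpm. Check whatever remains for flavonoid crystals by microscopy or diffraction.

The worrying pattern is a tablet that gets no higher than crystalline solubility at the two lowest pH values while the powder behaves alike everywhere. Together with crystals in the residue, that suggests weaker absorption, possibly peaking after your last sample.

The concern may not carry over to another species or a slowly crystallizing compound. Settle it with a fed/fasted pilot of both forms, collecting to 48 hours with several draws between 8 and 24.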